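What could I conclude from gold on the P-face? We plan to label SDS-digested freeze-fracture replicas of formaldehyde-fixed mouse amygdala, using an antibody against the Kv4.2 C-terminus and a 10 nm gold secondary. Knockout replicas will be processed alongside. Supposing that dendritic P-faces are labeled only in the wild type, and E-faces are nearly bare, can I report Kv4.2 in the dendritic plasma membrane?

Sticky gold is the usual objection, but it would stick to your knockout replicas too.

You are also relying on a match between an epitope and a membrane face. That becomes unsafe when the match rests solely on a topology diagram, because fixed tissue doesn't always label as drawn. The Kv4.2 antibody K57/1, for example, was raised against an extracellular loop, yet specifically labels the cytoplasmic P-face in this tissue. Nobody knows why, and anyone searching only E-faces with it could wrongly declare the channel absent.

Your antibody, though, targets the C-terminus, which is intracellular. Such epitopes normally label the P-face, and for the Kv4.2 C-terminus, observation agrees with prediction. Bare E-faces are just what you should see. Read the result in the ordinary way, and report Kv4.2 in the dendritic plasma membrane.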